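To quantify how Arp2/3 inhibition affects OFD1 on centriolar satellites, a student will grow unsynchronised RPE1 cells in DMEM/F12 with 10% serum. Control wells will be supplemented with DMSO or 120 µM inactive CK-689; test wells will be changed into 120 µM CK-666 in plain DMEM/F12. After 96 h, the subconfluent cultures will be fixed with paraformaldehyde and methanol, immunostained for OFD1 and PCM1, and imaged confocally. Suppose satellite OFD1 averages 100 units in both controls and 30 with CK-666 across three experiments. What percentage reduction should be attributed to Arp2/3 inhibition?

Imagine that you report a 70% reduction and it proves wrong, even though DMSO and CK-689 agreed perfectly. Their agreement shows that the inactive analogue adds nothing to the vehicle effect in serum. It cannot reveal anything that happened only to the test wells, and there is such a step: the controls were supplemented in their existing 10% serum medium, while the test wells were changed into plain DMEM/F12. As written, only the CK-666 cells spend 96 h without serum.

That is very likely to matter. Serum withdrawal is the standard way to make RPE1 cells quiescent and ciliated, and it triggers autophagic removal of OFD1 from centriolar satellites. This happens within about a day, so four days could plausibly produce most or all of the fall from 100 to 30. Removing serum may also increase the free drug concentration.

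You might also wonder about sampling different cell cycle stages. Ordinary variation in unsynchronised cultures would average out, and mitotic cells with dispersed satellites are only a few percent of the total. The important difference is between cycling controls and starved, arrested test cells, which synchronisation would not fix.

No percentage can be attributed to Arp2/3 inhibition from these data. The 70% is the combined effect of CK-666 and serum withdrawal, and the drug's share could be zero. Repeat with DMSO, CK-689 and CK-666 all in fresh 10% serum medium, with matched solvent and medium changes, and calculate the reduction against those controls. Adding serum-free DMSO wells would show how much starvation alone explains.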